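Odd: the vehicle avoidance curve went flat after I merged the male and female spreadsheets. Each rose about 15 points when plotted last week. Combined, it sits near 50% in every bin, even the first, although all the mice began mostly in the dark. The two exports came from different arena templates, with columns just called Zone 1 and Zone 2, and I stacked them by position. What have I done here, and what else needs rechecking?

Most likely Zone 1 means light in one template and dark in the other, so stacking by position inverted one sex. A rise from 20% to 35% averaged with a fall from 80% to 65% gives 50% throughout, including that impossible first bin.

To confirm, plot the merged data by sex. The group starting high and falling is the flipped one. Check both templates against a video, then rebuild from the raw exports, renaming the zones light and dark and joining by name. Keep columns for sex and source file. The 15 point rise should return. If the curves aren't mirror images, check whether your average includes both zone columns.

I'd also recheck the following:

- Zone boundaries and tracking point should match, especially at the doorway. If they don't, reanalyse with common settings.
- Bin length, start time and units should agree, with light, dark and any unassigned time adding up to each bin.
- Animal IDs should be unique across sexes, with the right treatments attached.
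- Entries, latencies and distance by zone may be swapped too.
- Any statistics from the merged sheet need rerunning, as do other analyses pooling these templates.

Last week's separate plots are probably fine, and the rebuilt file should reproduce them exactly.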